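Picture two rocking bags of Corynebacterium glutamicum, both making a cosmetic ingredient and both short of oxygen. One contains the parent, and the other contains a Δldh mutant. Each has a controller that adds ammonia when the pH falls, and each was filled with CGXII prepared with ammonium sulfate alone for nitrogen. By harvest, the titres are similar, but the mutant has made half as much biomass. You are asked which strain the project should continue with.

Before you blame redox balance, test urea. Your mutant makes less acid, so its controller delivers less ammonia. Urea provides both nitrogen and CO2, and it can lift growth to about the parent's level. We have little evidence and no proven mechanism, so check with replicate bags of each strain, with and without 5 g/L filter-sterilised urea, at identical rocking, airflow and volume.

Meanwhile, divide titre by dry biomass. Your poor grower makes twice as much per gram, so keep it. Restore its growth, then compare both in fed-batch using that medium.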